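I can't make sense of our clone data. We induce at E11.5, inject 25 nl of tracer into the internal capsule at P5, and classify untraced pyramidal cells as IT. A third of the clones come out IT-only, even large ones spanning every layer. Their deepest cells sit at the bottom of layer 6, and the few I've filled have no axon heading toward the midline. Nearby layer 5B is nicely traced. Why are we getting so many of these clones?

Most likely, many of those clones contain early-born corticofugal neurons that your tracer missed and that you then scored as IT. Small internal capsule injections at P5 mainly label neurons born around E13.5 and can miss the E12.5 cohort, which your E11.5 clones include. Good 5B labeling therefore doesn't validate layer 6. Your deepest cells' position and lack of a callosal axon fit this, although axons can be cut in sections.

The quickest check is to look at layer 6 around each clone. Corticothalamic cells are abundant there, so sparse tracing makes a negative meaningless. Then stain for FOXP2 or TLE4, alongside SATB2. Strong FOXP2 or TLE4 with weak SATB2 supports corticothalamic identity.

Two smaller contributions are possible. The deepest cells may be layer 6b neurons, which you can identify with CTGF or complexin 3. Some clones may also be truly IT-only, or have lost members through sectioning or cell death, so check the neighboring sections.

For now, rescore untraced cells as unclassified. Next time, identify IT cells positively by saturating the corpus callosum at P5, before their transient callosal axons are pruned. For somatosensory cortex, use about 460 nl of 0.5% CTB at each of two sites and analyze the opposite hemisphere at P10. Other areas need their own validation. Require labeling in most upper-layer neurons and roughly a third of layers 5B and 6. You can add 50 to 100 nl of a second color in the matching thalamic nuclei, though it may not capture the earliest cells. Report cells with neither tracer separately. If the IT-only fraction falls, scoring by exclusion was responsible.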